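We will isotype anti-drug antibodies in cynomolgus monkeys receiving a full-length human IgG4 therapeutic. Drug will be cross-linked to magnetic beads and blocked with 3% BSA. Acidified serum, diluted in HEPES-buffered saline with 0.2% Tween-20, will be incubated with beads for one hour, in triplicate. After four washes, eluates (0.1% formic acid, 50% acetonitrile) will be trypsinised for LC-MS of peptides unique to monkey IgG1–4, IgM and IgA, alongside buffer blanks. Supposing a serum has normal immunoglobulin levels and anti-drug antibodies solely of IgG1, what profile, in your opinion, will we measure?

The obvious expectation is an IgG1-only profile, since the beads should retain drug-specific antibodies while other immunoglobulins wash away.

However, the bait includes an IgG4 Fc. IgG4 has relatively loosely paired CH3 domains and can associate with immobilised IgG, particularly other IgG4, through Fc–Fc contacts regardless of antigen specificity. Acid treatment may encourage this. Ordinary monkey IgG4 therefore has a route onto the beads that BSA and mild detergent are unlikely to block. Even a minor subclass can greatly outnumber anti-drug antibodies, so capturing a small fraction could rival the true signal. LC-MS would correctly identify the peptides as monkey IgG4 without revealing how it bound, and buffer blanks contain no serum to expose the problem.

Capture with the drug's Fab or F(ab′)₂ instead, accepting that this misses Fc-directed antibodies, and run predose sera on both bead types to set isotype-specific backgrounds.

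As designed, you will most likely measure genuine IgG1 plus a spurious IgG4 signal, making a pure IgG1 response look mixed.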